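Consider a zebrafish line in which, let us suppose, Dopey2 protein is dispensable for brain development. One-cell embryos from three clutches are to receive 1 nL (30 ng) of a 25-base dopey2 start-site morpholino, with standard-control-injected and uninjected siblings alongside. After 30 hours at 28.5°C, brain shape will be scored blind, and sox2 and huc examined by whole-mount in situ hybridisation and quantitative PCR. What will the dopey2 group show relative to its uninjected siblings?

If I picture myself as the embryo, my first experience is a needle and a nanolitre of liquid. I reseal within minutes, and my control-injected siblings go through the same thing, so the puncture is unlikely to shape my brain. What stays with me is the dose. Thirty nanograms is roughly 3.5 picomoles, or around 20 micromolar averaged over my volume, several times the few nanograms usually preferred. I cannot readily degrade it, so every division passes it on.

Losing Dopey2 costs my brain nothing, by assumption. But once my own transcription starts at about three hours, this much oligo has many partly matching RNAs to bind, disturbing their splicing or translation. Could I tolerate that? Some sequences are benign, but others activate p53 at a fraction of this dose, so I probably won't escape. During segmentation, my neural progenitors begin to arrest and die. By 24 hours my head is turning cloudy, and at 30 hours I am fixed as an injured, somewhat delayed embryo, with less neural tissue than my siblings.

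Would the standard control expose this? It shares my morpholino's chemistry but not its sequence, and so misses its unintended targets. Those siblings could look healthy, making my damage seem specific. Blind scoring and three clutches would simply record it reliably.

So I expect the dopey2 group to show smaller, misshapen brains with indistinct boundaries, reduced or patchy huc, and disturbed sox2, even though Dopey2 is dispensable. The direction of sox2 by qPCR is less predictable, because delay and cell loss can pull opposite ways. I would titrate down from about 4 ng, check apoptosis and p53 targets, and try p53 co-knockdown. The decisive test is to inject dopey2 null mutants lacking the binding site, since any defects induced there must be off-target.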